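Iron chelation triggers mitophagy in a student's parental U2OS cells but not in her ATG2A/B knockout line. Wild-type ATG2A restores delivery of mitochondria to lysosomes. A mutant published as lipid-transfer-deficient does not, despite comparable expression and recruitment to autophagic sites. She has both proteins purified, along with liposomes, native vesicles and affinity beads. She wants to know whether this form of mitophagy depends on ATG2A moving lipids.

First establish whether this exact mutant still tethers membranes, because the meaning of the failed rescue depends on it.

**Question 1. How should she test tethering, and why?**

Unless it has been measured under comparable conditions, she should attach vesicles to beads and compare fluorescent liposome capture by the two proteins. Titration prevents saturation from hiding a difference, and a no-protein sample reveals binding by the native vesicles themselves. Her cell images are insufficient because recruitment can occur through one membrane, whereas tethering needs two. Some ATG2A transfer mutants appear to impair both tethering and transfer, though support is slight and their tethering in cells is unknown.

**Question 2. How should she measure transfer?**

She should match lipids, vesicle sizes and partners throughout, especially WIPI4 and membrane-anchored LC3B, which stimulate both activities. With donors containing 2% each of NBD- and rhodamine-labelled lipid, she expresses NBD fluorescence as a fraction of the detergent-solubilised signal. This bulk value can drop through poor tethering alone.

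On beads, she allows for the amount of donor bound by calculating R = (NBD signal − bleed-through) / rhodamine-channel signal. She divides this by R for the no-protein sample, and a result exceeding one indicates dequenching beyond mere attachment. Scoring lipid retained after washing instead requires showing that the tether comes off and confirming transfer by dequenching.

**Question 3. What may she conclude?**

If tethering is intact while transfer and rescue fail, she has evidence that this mitophagy requires transfer. If tethering is diminished or unknown, no amount of replication separates the two contributions. She should then write: "These residues are needed for mitophagy at a step beyond ATG2A recruitment. Loss of lipid transfer may be responsible, but we cannot exclude impaired tethering." The simpler claim that ATG2 protein is required needs no such caveat.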